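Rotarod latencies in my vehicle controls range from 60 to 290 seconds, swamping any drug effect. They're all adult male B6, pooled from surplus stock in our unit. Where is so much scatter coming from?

My best bet is the surplus stock. "Adult male B6" can hide large differences in age and weight, and heavier mice fall sooner. Some may also have been on the rod before, and you could be mixing J and N substrains.

Plot latency against weight, age and source cage, and check their histories. If each mouse is consistently good or bad, the animals are the cause. If its times jump around, look at training, lane effects and how you score passive rotations.

Next time, use naive mice of one substrain, aged within two weeks of each other. Give three trials daily for three days, randomize by baseline, and use baseline as a covariate. If you're stuck with surplus mice and the drug washes out, use a crossover.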